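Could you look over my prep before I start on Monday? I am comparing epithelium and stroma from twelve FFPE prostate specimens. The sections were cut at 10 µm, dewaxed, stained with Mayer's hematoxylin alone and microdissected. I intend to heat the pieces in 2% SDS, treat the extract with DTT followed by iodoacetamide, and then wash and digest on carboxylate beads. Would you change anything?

Your stain is hematoxylin with no eosin, and that settles the order. When sections carry full H&E, reduction and alkylation in the crude extract can leave as little as a fifth of the expected peptides. Eosin is the likely culprit, and the remedy there is to move the SP3 protein clean-up ahead of both reactions. A nuclear stain by itself does not cause that loss. Go ahead on Monday as written: reduce and alkylate in the SDS extract, then bind, wash and digest both the epithelial and stromal samples.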